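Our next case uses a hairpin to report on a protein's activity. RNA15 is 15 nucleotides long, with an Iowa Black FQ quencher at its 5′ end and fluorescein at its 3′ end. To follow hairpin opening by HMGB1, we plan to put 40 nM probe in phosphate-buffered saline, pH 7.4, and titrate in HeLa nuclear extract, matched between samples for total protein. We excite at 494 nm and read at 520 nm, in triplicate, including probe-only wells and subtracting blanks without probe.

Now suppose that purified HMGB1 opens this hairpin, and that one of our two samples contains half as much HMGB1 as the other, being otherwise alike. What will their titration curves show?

Your signal reports separation of fluorescein from the quencher, so it helps to follow the probe through every way that can happen. It can stay folded, open on HMGB1, bind another protein, or be cut. Nuclear extract contains ribonucleases, and you describe neither an inhibitor nor a protected backbone. One cut in the loop leaves a short stem that can fall apart, while trimming an end can release a label directly. Omitting magnesium does not stop RNase A-type enzymes. With only 40 nM probe, and each enzyme turning over many molecules, cleavage could consume much of it within minutes to tens of minutes. Probe-only wells and extract blanks both miss this.

Other proteins could also brighten the intact probe. Mere sticking by basic proteins would probably have a modest effect while the quencher remains adjacent. Actual unfolding by the extract's abundant RNA-binding proteins, such as hnRNPs, matters more, because together they are likely to outcompete HMGB1. Both this and cleavage will be the same in your two samples.

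I would expect both curves to rise with extract and nearly overlap, probably climbing with time towards the fully dequenched signal. You are unlikely to see the twofold shift along the protein axis that HMGB1 alone would give. Run the incubated probe on a denaturing gel, or add proteinase K and SDS afterwards, since opening should reverse and cleavage will not. Then use RNase inhibitor or a nuclease-resistant probe, and require a difference between HMGB1-depleted extract and add-back before treating the signal as HMGB1 activity.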